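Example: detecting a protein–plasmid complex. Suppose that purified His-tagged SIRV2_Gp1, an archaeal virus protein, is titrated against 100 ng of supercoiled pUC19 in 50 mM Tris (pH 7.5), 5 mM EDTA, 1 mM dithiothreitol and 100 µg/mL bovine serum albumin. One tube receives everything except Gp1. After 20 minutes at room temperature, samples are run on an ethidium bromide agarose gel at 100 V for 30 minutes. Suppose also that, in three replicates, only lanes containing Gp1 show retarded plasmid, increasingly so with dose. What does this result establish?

A plasmid migrates more slowly when bound protein increases its size and offsets its negative charge. The tube lacking Gp1 shows that the buffer and albumin do not cause this by themselves, and the dose dependence ties the effect to the added protein preparation.

One alternative is that the DNA has been altered, since nicked or relaxed plasmid can also run behind the supercoiled form. To explain the result, a nuclease or topoisomerase would have to convert a visible share of the plasmid within 20 minutes at room temperature. With 5 mM EDTA and no added magnesium, the usual contaminating activities are strongly suppressed, so this is unlikely. Nicking would also fill a band at the fixed open-circular position, whereas increasing protein occupancy generally produces progressively slower material. Treating a sample with SDS and proteinase K should restore the supercoiled band if confirmation is wanted.

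A second possibility is that a co-purifying DNA-binding protein causes the shift. Appreciably retarding 100 ng of a 2.7 kbp plasmid generally requires many proteins per DNA molecule, however, so a trace contaminant in a well-purified preparation is a much poorer explanation than Gp1 itself.

The result therefore supports the straightforward conclusion that purified His-tagged Gp1 binds supercoiled pUC19 in vitro, forming complexes in a dose-dependent manner without added divalent metal. It does not by itself establish sequence specificity, a preference for supercoiled DNA, a binding constant or a role during infection.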